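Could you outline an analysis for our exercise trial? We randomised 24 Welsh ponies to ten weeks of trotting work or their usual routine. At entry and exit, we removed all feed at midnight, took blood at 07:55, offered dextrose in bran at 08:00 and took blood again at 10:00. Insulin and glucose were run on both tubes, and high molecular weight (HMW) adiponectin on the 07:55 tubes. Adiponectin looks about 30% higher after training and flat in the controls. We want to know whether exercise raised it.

A rushed verdict could wrongly dismiss your increase as an effect of the dextrose. An in-feed glucose test can raise HMW adiponectin by about that much within two hours, which imitates a benefit when resting entry samples are compared with post-test exit samples. Your adiponectin tubes, however, were filled five minutes before the meal at both visits, after nearly eight hours without feed. They are comparable resting samples, so use the standard analysis for a randomised trial.

1. Make a table with one row per pony, giving its assigned group and its entry and exit concentrations. Keep ponies in their assigned groups and account for any missing values.

2. Review the routine assay checks. Duplicates should agree, controls should pass and readings should fall within the working range.

3. Plot entry and exit values for each pony, separately by group. This shows whether the increase is widespread or comes from a few animals.

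4. Take natural logarithms of the concentrations, which suits a proportional change and usually reduces skew.

5. Fit a linear regression of log exit concentration on group and log entry concentration, coding exercise as 1 and control as 0. This compares the groups directly while allowing for where each pony started. Separate before-and-after tests within each group would not establish that the groups differ.

6. Inspect the residuals for unequal spread and influential animals. If one pony drives the finding, report that alongside the full analysis.

7. Convert the group coefficient, b, to a percentage using 100 × (exp(b) − 1). Convert its 95% confidence limits in the same way.

8. Report that estimate and interval, and state the feeding and sampling times in your methods.

If the interval lies above zero, you have evidence that the exercise programme increased resting HMW adiponectin. No further sampling or meal correction is needed.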